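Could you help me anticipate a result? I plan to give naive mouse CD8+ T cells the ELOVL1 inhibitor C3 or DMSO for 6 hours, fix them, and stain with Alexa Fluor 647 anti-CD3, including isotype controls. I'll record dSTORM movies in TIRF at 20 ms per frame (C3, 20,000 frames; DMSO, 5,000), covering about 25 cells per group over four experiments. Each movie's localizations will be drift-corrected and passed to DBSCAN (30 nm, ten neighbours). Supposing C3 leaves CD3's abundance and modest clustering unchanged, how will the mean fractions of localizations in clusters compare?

The C3 cells will almost certainly show a higher clustered fraction, even though their CD3 is unchanged, because their movies are four times longer.

Equal receptor density would give equal localization density only with equal sampling. Alexa Fluor 647 blinks repeatedly, so 20,000 frames will collect up to roughly four times as many localizations as 5,000, somewhat fewer with bleaching. Your DBSCAN threshold is an absolute count. A spot with four neighbours within 30 nm in a DMSO movie might have roughly 10 to 16 in a C3 movie and now qualify as a cluster. Even a single antibody can cross that threshold through repeated blinking.

The gap would be small only if nearly all the dye bleached within 5,000 frames or nearly everything already scored as clustered, and neither is likely here. Isotype controls, drift correction and replication won't remove this bias.

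Record equal frame numbers under identical illumination, or analyse just the first 5,000 frames of every movie, and check localizations per µm². The fractions should then agree within sampling error.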